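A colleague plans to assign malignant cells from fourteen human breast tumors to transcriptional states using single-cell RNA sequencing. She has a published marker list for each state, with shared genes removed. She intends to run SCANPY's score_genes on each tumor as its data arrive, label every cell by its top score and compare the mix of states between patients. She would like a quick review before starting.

Taking the top score_genes value is the usual approach, but it assumes that subtracting controls puts all signatures on one scale, and it does not reliably do so. Among related states, one list can win regardless of cell identity, even with no shared genes. In blood cells, this comes from poorly matched controls in the broad top expression bin. Whether tumor labels go wrong for that same reason remains open.

The main change I recommend is Adjusted Neighborhood Scoring (ANS), which labels breast cancer states more accurately.

First, she should gather the normalized, log-transformed malignant cells from all tumors into one matrix. Joint scoring reduces score variation between tumors, although a resulting gain in label accuracy has yet to be shown.

Second, she should sort genes by mean expression and remove markers among the highest 50, for which no suitable controls exist.

Third, each remaining marker gets its own controls, namely the 100 neighboring genes outside the signature whose average best matches its mean.

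Fourth, she should calculate, for every cell, each marker's expression minus the mean of its controls. The average over a list is that state's score, and the largest score gives the label.

Finally, she should average each signature over all cells and within groups identified without these scores, such as separately annotated clusters. Each group should favor its own signature. If one signature leads everywhere, the labels need another look.

Even with ANS, she should expect balanced accuracy, the average fraction of each state labeled correctly, of only about 60%. Poorly specific markers limit any method. Her lists also come from an independent study, where the advantage of ANS is unconfirmed, so it is worth running the group check on SCANPY scores too.

She should proceed with pooled ANS and treat the patient proportions as rough estimates.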